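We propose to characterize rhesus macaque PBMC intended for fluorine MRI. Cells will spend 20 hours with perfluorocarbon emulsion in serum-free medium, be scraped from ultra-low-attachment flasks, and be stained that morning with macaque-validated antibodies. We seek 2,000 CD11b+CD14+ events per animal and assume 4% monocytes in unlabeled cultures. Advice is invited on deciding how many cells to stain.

Review. Antibody cross-reactivity would be most reviewers' question, but the validated panel answers it. Mine concerns using a recovered portion to describe an entire preparation. If treatment changes where something ends up, routine handling can discard more of it from treated samples. In detergent-free worm extracts, a debris spin can remove more of a membrane protein from one genotype than another, making it look scarce when it has only moved.

The emulsion could similarly shift monocytes onto the flask, which is thrown away like that pellet. You would collect too few events and might judge the animals poor in monocytes.

In human PBMC, limited evidence shows that labeling can cut the measured fraction 8- to 17-fold despite these flasks, scraping and steady viability. Adherence and CD14 internalization are both unproven explanations. For macaques this is only a suspicion, so pilot paired labeled and unlabeled cultures from several animals.

Borrow the bottom of the human planning range, 5–12% of baseline, and stain enough for 2,000 / (0.04 × 0.05), or one million live events. Assess absolute monocyte recovery separately, including cells released by a cold EDTA rinse. Then size the main study on a ratio slightly below the pilot's lowest.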